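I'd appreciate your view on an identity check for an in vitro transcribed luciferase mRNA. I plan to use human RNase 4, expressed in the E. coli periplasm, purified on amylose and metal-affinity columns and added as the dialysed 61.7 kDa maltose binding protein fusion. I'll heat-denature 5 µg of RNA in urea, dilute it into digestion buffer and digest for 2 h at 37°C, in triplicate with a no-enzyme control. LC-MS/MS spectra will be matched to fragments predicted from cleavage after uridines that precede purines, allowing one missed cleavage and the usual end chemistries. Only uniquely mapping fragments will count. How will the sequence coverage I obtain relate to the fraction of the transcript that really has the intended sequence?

A correct stretch of RNA must first be cut as predicted. The maltose binding protein could conceivably interfere, but base preference comes from contacts within the nuclease's own binding cleft. A tethered partner is much more likely to slow cutting than redirect it, and your missed-cleavage allowance absorbs modest slowing. Carryover of periplasmic RNase I could also divert RNA into unpredicted fragments, though two affinity steps make substantial contamination unlikely. Your no-enzyme control would not reveal that, but a relaxed-specificity search of the same spectra would.

The larger losses come after cutting. Sites occur roughly every eight to twelve nucleotides, with a wide spread. Short products often map to several places and are discarded, while very long ones, including any poly(A) tail, are recovered or sequenced poorly. These all leave gaps despite being correct.

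At the final count, a position is covered if enough molecules supply the expected fragment. A minority carrying a substitution or truncation will therefore leave coverage unchanged, whereas an error shared by every molecule will usually just create another gap.

Expect coverage to understate the fraction of positions that are correct, with roughly 60–80% plausible for an entirely correct transcript. It is a conservative measure of how much sequence you have confirmed, and it suits an identity check. Compare it with an in silico digest under the same uniqueness and length limits, and investigate any reproducibly missing fragments that should be detectable. Uncovered regions remain unverified, and the percentage does not measure how many molecules are flawless.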